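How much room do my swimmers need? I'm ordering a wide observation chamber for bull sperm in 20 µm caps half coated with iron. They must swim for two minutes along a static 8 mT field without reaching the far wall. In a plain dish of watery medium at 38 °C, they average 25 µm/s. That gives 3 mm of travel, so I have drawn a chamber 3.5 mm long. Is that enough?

Magnetically capped sperm can travel farther per beat in a static steering field, probably because restraining head yaw changes the tail's waveform. Expect roughly 1.6 times your dish speed, even with unchanged beat frequency.

That gives 25 × 1.6 × 120 = 4,800 µm, so your chamber is probably too short. Draw about 6 mm for now.

The factor is only thinly supported, and helical paths reduce forward progress. Before ordering, film your swimmers at 8 mT, multiply the faster cells' speed along the field by 120 seconds, and add a margin.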